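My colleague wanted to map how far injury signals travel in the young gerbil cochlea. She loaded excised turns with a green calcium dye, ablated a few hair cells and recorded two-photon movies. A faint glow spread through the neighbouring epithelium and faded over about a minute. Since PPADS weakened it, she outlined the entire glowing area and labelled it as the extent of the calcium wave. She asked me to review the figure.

The label is premature. Damaged mouse cochlea can brighten without any indicator, and that glow also lasts about a minute and weakens in PPADS, so neither observation identifies calcium. The evidence comes from one microscope, and gerbils need their own check.

She should ablate unloaded turns from several gerbils, matching age, turn, depth, laser power, gain and lesion size, with and without PPADS. She should compare the rise above baseline, ΔF, because dim baselines inflate ratios. Her map should include only brightening that follows loaded cells and clearly exceeds the unloaded response.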